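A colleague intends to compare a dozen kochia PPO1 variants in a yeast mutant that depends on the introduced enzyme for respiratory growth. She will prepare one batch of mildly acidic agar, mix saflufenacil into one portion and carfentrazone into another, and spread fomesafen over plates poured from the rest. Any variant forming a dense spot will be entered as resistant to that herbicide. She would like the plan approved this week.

Give each herbicide its own pH, chosen by plating the wild-type strain first. A single batch looks like the fairer comparison, but in yeast carrying this enzyme saflufenacil is more effective at pH 3 than at pH 6, and carfentrazone is more effective at pH 6 than at pH 3. On the less favorable medium, a sensitive strain can form the dense spot she means to count.

A workable pair is 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6. She should confirm in her own host and vector that these stop wild type and spare a known resistant variant, with solvent-matched plates alongside. Both are hundreds of times the enzyme IC50s, and a dilution series may reveal room to reduce them.

The fomesafen plates should go. Applied to the surface, this potent enzyme inhibitor leaves wild type growing at either pH, so her rule would call even the susceptible enzyme resistant.

Approve the plan once it uses two media, requires suppressed wild type on every scored plate, and assigns fomesafen to enzyme or whole-plant tests.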